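An immunologist would naturally assume that clearing almost every neutrophil from a mouse's blood abolishes whatever neutrophils do. Yet an oxidation-sensitive implant degrades nearly on schedule after such depletion, while persisting in mice whose phagocytes cannot make oxidants. The few neutrophils that keep entering the implant may be sufficient. In general, a population under constant renewal is hard to eliminate, and its remnant can matter far beyond its size.

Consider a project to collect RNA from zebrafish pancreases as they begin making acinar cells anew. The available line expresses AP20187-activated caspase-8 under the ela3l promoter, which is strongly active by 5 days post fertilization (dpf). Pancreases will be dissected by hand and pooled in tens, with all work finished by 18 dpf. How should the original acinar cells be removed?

Larval growth renews this population much as the marrow renews neutrophils. The newest cells probably lack the caspase until the drug has gone. Ablation at 5–7 dpf spares about 6% of the tissue, which quickly proliferates, so RNA from expanding survivors would be mistaken for a progenitor programme.

Unlike neutrophil production, this growth slows by itself, at about 7 dpf, and that slowing should determine when treatment begins. Apply 5 µM AP20187 at 7–9 dpf for virtually complete loss. Verify it two to four days after washout by nuclear counts and qPCR for ela3l and trypsin. Continue collecting through days 6–8, when the delayed recovery, apparently from ela3l-negative progenitors, gathers speed.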